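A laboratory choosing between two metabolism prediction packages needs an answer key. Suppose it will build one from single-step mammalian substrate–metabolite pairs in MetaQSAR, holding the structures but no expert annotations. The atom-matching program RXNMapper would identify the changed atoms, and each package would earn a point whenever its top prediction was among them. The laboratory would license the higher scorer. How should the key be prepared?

A faulty key penalises correct predictions and rewards incorrect ones, so it can reverse a close contest. For MetaQSAR, keys derived from RXNMapper coincide exactly with expert sites in roughly half of reactions. LocalMapper and maximum common substructure alignment, which superimposes the largest shared fragment, each give roughly two thirds. The larger improvement comes from following that alignment with chemical rules. This combination, AutoSOM, surpasses 90% on the same database.

After charges and tautomers are standardised, the rules sort reactions by their gain or loss of non-hydrogen atoms. Additions are assigned to the atom gaining a neighbour, with glutathione conjugation detected first and assigned to the sulfur's recipient. Eliminations are assigned to the departing carbon at the cut, or to the retained neighbour of a departing heteroatom. Ester hydrolysis goes to the carbonyl carbon. Other reactions use hydrogen or charge changes when skeletons match, and changed environments under a looser alignment when they do not. Symmetry-equivalent atoms are then included.

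Build the key with AutoSOM, review that last class of reactions by hand, and only then score the packages.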